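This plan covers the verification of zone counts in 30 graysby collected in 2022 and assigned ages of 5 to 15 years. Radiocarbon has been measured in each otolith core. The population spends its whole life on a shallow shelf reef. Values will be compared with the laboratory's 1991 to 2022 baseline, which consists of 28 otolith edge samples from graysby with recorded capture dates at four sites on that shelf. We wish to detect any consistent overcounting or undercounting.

The existing baseline will be used without adjustment. An offset is a concern when a reference comes from something like a single coral colony, which may read higher than local fish and so make underestimated ages appear correct. This baseline already consists of dated otolith material from the same species in the water its juveniles occupy. The standard comparison therefore applies.

Baseline Δ14C will be regressed on the formation midpoint of each edge, with 95% prediction intervals. Cores will be plotted at the following date:

Core date = 2022 − zone count + fractional spawning time + half the sampled period in years.

We will compute the residual sum of squares about the baseline seven times, once with the assigned ages and once for each shift of one, two or three years up or down. The counts will be accepted if the assigned ages fit best. A better fit with older ages will indicate undercounting, and one with younger ages will indicate overcounting. Where adjacent shifts fit almost equally, the report will state that a bias of one year remains possible.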